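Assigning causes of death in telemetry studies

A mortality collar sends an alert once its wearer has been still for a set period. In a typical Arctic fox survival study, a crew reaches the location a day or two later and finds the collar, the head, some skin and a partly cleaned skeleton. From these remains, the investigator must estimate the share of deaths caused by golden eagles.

Counting only wounds that bled misses kills, because birds can eat that evidence within hours. A fox that bites back, however, may retain feathers. Before moving the head, open the mouth, photograph any feathers and collect them for identification. Then skin the upper neck and shoulders, even if the skull is intact. Talon punctures with hemorrhage establish eagle predation. Eagle feathers in the mouth make it probable, provided nothing indicates another killer. Severed ribs show only feeding, which eagles also do. Evidence is sparse, so check assignments against tracks. An empty mouth excludes nothing.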